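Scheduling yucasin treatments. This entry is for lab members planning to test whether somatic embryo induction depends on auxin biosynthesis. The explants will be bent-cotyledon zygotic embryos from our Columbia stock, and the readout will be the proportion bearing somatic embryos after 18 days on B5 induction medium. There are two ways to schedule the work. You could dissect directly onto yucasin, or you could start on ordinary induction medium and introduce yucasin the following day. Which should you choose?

Choose the next-day start. These embryos all die when dissected directly onto yucasin, while those given one day without it survive well enough to assay. Direct plating seems the more thorough inhibition, but its zero cannot show a specific block, since dead explants never make embryos. Immediate exposure is the probable killer, though dose or stock toxicity could also be responsible, so include both schedules in your first run.

1. Prepare B5 with 4.5 µM 2,4-D, making some plates with yucasin at your working dose and the rest with matched solvent, normally 0.1% DMSO. Matching keeps solvent effects from being credited to the inhibitor.
2. Distribute one batch of embryos among three groups, so that the starting material is comparable. Put group A on yucasin, and groups B and C on the plates without it.
3. After one day, move A and B to fresh yucasin plates and C to fresh solvent plates. Moving all three prevents transfer damage from being confused with the effect of timing.
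4. Count living explants at one week. This reveals losses that an embryo count would conceal.
5. On day 18, record survival and embryo formation together. This matters most, because a low count shows reduced embryo formation only when the treated explants are alive and growing. Enter a zero from dead or unchecked explants as inconclusive, and repeat the comparison.
6. Investigate any deaths outside group A. Loss of both A and B means that one day is insufficient under your conditions, so try a lower dose or fresh stock. Loss of all three points to handling, medium or solvent.
7. Set the schedule for later runs. If all groups live, either start is acceptable at that dose. If A alone dies, make the one-day preculture standard and measure the effect of yucasin by comparing B with C.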